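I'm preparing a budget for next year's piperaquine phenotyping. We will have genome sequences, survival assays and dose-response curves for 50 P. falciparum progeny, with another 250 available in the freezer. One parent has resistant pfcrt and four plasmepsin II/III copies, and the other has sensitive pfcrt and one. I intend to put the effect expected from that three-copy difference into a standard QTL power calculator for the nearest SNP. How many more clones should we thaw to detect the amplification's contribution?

That calculation will ask for too few. Progeny with the amplified parent's SNP range from one copy to several and often fall short of the parent, so expect your two SNP classes to differ by less than three copies. Build the budget around measured dosage.

1. For each of the first 50 clones, take mean depth within the repeat unit and divide it by mean depth in the single-copy sequence on either side.

2. Plot these values by flanking haplotype. Subtract one class mean from the other and divide by three to get f. Assuming a linear effect, a SNP-based design needs about 1/f² times the calculator's answer. Should the classes differ by only one copy, that means roughly nine times as many clones.

3. Tally the clones at each copy number within each pfcrt genotype. You need both low and high counts in a background to learn anything about dosage there.

4. Regress response on copies within each genotype, recording the slope, confidence interval and residual variance. Do this separately for survival and the dose-response measure, as they can show the association in different backgrounds.

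5. Test SNP and copies under the same scan model and genome-wide threshold. Your proposal can blame a missing peak on the SNP only if copies fit clearly better and clear a threshold that it misses. If both fall short, leave the cause undecided, since 50 clones could miss even a stable locus of modest effect.

6. Run a regression power calculation for the resistant pfcrt group, using its spread of copies, its residual variance and the smallest per-copy effect you care about. Divide the required group size by the fraction of progeny with that genotype, and subtract your first 50.

Thaw that many, up to the 250 available, and budget sequencing or qPCR for every culture you assay.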